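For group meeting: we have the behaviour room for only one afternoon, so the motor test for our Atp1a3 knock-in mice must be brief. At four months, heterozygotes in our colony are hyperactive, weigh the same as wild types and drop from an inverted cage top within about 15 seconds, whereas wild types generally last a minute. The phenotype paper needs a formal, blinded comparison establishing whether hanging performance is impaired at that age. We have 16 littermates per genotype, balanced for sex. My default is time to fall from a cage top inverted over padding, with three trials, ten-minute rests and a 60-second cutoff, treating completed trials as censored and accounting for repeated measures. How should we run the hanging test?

Your tightest constraint is the afternoon. Thirty-two mice doing three trials make 96 trials, or at most 96 minutes of hanging and nearer an hour if heterozygotes fall at 15 seconds. Adding 30 seconds of handling per trial brings the maximum to about two and a half hours. Waiting through each animal's rests separately would take over ten hours, but rotating through groups of eight fills those rests with other trials, so about three hours should suffice.

The cutoff will hide how long many wild types could hang. That would matter for a subtle deficit, but you expect roughly 15 seconds against 60 or more, and censoring handles the completed trials properly. Sixteen mice per genotype should be ample even if blinding shrinks the difference considerably. Fatigue is unlikely to create it, since the rests are at least ten times the effort and the wild types do more of the hanging. Equal weights dispose of a difference in load, and sex and background are covered by your balanced littermates.

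Hyperactivity deserves more thought, because a restless mouse may shift its grip more often or let go sooner. An Atp1a3 mutation could also shorten hanging through poor coordination or dystonia. These possibilities would undermine a claim of muscle weakness specifically. Your question, however, is whether hanging performance is impaired, and time to fall measures that directly, on apparatus where you have already seen a large difference.

Run the test as you planned, blinded and in rotating groups of mixed genotype, with three trials, ten-minute rests and the censored, repeated-measures analysis. Hold the top at one fixed height, around 40 cm above the padding, to discourage deliberate dropping, and report the outcome as hanging performance.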